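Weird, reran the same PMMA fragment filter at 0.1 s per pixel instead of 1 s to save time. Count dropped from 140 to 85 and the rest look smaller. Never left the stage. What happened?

The shorter exposure almost certainly pushed weak pixels below your identification threshold. You collected a tenth of the signal, so signal to noise fell at least threefold. Small fragments and thin edges fail first, which makes some particles vanish and the rest shrink.

To confirm, look at the raw spectrum where a fragment disappeared, then remap that patch at 1 s without refocusing. If it comes back, exposure was the cause. If not, check for focus drift.

Use the 1 s result for now, though it may also read low, especially in area. That varies between setups, so overlay it on a photo and check for missed or split fragments. To save time, count and size the particles optically and identify each with one longer spectrum near its centre, or try 0.3 and 0.5 s on a small area and keep the shortest that matches the photo in count and size. Loosening the threshold can recover some, but check it against a blank for false positives.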